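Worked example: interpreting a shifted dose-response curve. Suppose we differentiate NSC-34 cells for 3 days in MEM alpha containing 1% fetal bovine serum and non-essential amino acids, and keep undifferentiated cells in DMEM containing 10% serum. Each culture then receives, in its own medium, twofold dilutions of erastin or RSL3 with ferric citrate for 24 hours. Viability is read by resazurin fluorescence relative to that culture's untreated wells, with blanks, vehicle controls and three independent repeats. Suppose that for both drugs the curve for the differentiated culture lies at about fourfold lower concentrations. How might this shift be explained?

The shift could come from differentiation, from the different media, or from both, and this experiment cannot separate them. It shows only that cells under the differentiation conditions are more sensitive.

Could the medium alone plausibly account for fourfold? It could, because serum supplies several things that directly govern ferroptosis. These include vitamin E, which stops lipid peroxidation chains, and selenium, which cells need to make GPX4. Three days in a tenth as much serum is long enough to lower these defences. Less serum protein can also leave more drug unbound and changes how the added iron is held. In addition, standard MEM alpha differs from DMEM in its cystine supply and contains ascorbate, which can promote iron redox cycling.

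The serum effects would mostly push towards the greater sensitivity observed. Agreement between the drugs does not settle the matter, since erastin and RSL3 both ultimately disable the same defence against lipid peroxides. Normalising to untreated wells corrects baseline signal, but cannot remove an effect of the medium on drug response.

To distinguish the explanations, challenge both cultures in each medium at matched cell density. Because depletion can outlast a medium change, also test cells differentiated with selenium and vitamin E restored to roughly their levels in 10% serum, confirming that neurites and neuronal markers still develop. A shift that persists under these conditions would support a contribution from differentiation itself.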